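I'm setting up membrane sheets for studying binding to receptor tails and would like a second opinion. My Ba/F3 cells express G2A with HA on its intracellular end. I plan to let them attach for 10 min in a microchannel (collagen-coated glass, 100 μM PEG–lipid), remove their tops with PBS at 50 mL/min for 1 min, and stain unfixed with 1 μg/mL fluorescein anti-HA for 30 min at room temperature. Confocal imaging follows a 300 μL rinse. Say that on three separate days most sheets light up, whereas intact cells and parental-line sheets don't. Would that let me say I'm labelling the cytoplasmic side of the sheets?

The PEG–lipid anchors the outer leaflet to the coated glass, so shearing away the cell body should leave the bottom membrane with its cytoplasmic face towards the solution. An antibody cannot cross an intact bilayer, and you are using no fixative or detergent, so it should reach the HA tag only where that face has been exposed.

Could antibody creep under a sheet and label the extracellular side instead? To explain the staining, it would need something to bind there, such as receptors with HA facing outwards, or Fc receptors. Outward-facing HA would also make your intact expressing cells fluoresce. Fc binding, or sticking to collagen, torn membrane or residual cytoskeleton, would also appear with the parental sheets. If both controls stay dark under the same staining and imaging settings, neither explanation works. Confocal imaging cannot resolve the two faces of a bilayer, but it doesn't have to, because the position of the tag tells you which one is labelled.

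You would therefore have a signal that requires both the tagged receptor and an opened cell, in most sheets across three independent preparations. Yes, you could say that you are labelling the cytoplasmic side, and that the tagged G2A tail is accessible there to an antibody-sized protein in solution.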